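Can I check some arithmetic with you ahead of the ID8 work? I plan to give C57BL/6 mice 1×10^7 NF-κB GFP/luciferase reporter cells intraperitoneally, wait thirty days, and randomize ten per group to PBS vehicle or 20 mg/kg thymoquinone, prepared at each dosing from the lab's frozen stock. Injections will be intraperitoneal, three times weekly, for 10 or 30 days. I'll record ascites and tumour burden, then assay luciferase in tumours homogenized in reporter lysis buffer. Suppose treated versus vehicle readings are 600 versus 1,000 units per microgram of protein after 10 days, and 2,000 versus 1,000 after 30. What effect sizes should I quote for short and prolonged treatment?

I get ratios of 600/1,000 = 0.6 and 2,000/1,000 = 2.0, each against its own time-matched vehicle. If those later proved misleading, what would the vehicle groups have missed?

My first thought is the stock, since thymoquinone is sensitive to light and unstable in aqueous solution, and vehicle mice cannot reveal lost potency. But fading drug should move the ratio towards 1. To reach 2, I would need an additional large rebound or an active breakdown product. With each dose freshly prepared from frozen stock, that seems an unlikely explanation, and dark, single-use aliquots would make it less likely still.

I also wonder about the denominator, because luciferase comes only from reporter cells while protein includes stroma, immune cells and blood. To explain both results, treatment would have to cut the reporter cells' share of protein by 40% and later double it. Some change in composition is plausible, but such a large reversal in comparably dissected tumours is not my leading expectation. I would simply keep the units attached to the claim.

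I would therefore quote a 40% reduction in tumour NF-κB reporter activity per microgram of protein after 10 days (0.60 times vehicle), and a 100% increase after 30 days (2.0 times vehicle), with confidence intervals from the individual mice. I would report them separately, since averaging would hide the reversal. These are effects on reporter activity, and ascites and tumour burden need their own effect sizes.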